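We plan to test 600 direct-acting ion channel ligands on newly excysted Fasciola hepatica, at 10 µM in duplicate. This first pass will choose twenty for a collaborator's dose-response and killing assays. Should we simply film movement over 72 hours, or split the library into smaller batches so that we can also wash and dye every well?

**Best answer:** Your readout is an early effect, and those overstate success whenever they are treated as the finished job. Juvenile flukes can remain alive for days while completely still, even at a thousand times the motility IC50, so movement cannot supply a death rate.

However, the trouble needs someone to take stillness as the final verdict. You are only drawing up a shortlist, and killing gets its own test afterwards. Motility is a good first screen for compounds that act directly.

Just film them. Compare each well with solvent controls at the same time point, continue to 72 hours for slower effects, and send your twenty on as motility inhibitors.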